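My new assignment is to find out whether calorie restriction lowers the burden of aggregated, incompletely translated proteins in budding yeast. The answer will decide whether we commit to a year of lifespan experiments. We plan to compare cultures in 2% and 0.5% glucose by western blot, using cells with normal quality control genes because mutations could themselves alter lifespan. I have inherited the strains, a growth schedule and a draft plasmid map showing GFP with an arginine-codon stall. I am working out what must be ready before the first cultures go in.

First I must put the reporter on a carrier that stays abundant after lysine removal, and that means replacing GFP with the Protein A ZZ domain. Lysines have to go so that chains escape Ltn1 and receive alanine-threonine (CAT) tails from Rqc2. However, GFP without lysines builds up poorly, perhaps through misfolding, and with an arginine stall it yields tails but no evident aggregates in plain extracts. Two blank lanes would tell me nothing about diet.

My construct will encode HA-tagged ZZ, then a self-cleaving hammerhead ribozyme, then GFP in the same frame without a stop between them. Cleavage strands the ribosome on an end lacking poly(A), so no lysines get added that way. All carrier lysines become arginines encoded by yeast-preferred codons, and I will inspect the tag and junctions for strays.

I will also build the lysine-containing form and a stop control for each form, placing the stop ahead of the ribozyme. Those two controls go on the first gel and should look about equally strong. If the lysine-free one is far fainter, I have a carrier problem to solve.

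For extracts, I will use a five-minute spin near 1,000 g, as our usual 16,000 g would discard the aggregates. Samples get boiled in SDS, and the stack stays on for transfer.

In 2% glucose I need to see a very slow aggregate smear, distinct from the tailed material slightly above the carrier. I expect little sharp monomer and little of the lysine-containing stalled chain, and I will disregard any crisp full-length fusion. An RQC2 deletion should abolish both smears. Should only tails appear, immunoprecipitation after proteasome inhibition may reveal aggregates, but it would confound my diet comparison.

Only with that baseline will I test 0.5% glucose. The design rests on qualitative evidence, with neither element's contribution isolated, so any modification gets its own pilot.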